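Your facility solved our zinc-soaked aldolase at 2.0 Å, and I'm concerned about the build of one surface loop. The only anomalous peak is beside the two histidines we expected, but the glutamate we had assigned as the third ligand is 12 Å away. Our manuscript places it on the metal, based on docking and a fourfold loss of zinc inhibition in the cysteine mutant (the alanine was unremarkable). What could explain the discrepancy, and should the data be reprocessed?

The glutamate is most likely not a zinc ligand, and this discrepancy alone does not justify reprocessing. Alanine removes the carboxylate, so its lack of effect agrees with the structure and outweighs the docking. The fourfold shift does not rescue the assignment, because cysteine can alter inhibition from a position that normally makes no contact with zinc. Evidence on unchanged alanine mutants is mixed, as some sites tolerate losing a ligand, so check the maps too. The possibilities, likeliest first, are:

- The cysteine has an effect of its own, such as forming a disulfide or a competing zinc site. Compare full curves for wild type, Ala, Cys and Ser, and check free thiols with Ellman's reagent. Exchange all four into the same buffer first, since carried-over DTT binds zinc and could explain the shift.
- The loop is misbuilt. Ask us for an omit map and a check of sequence register and B factors. Clear density at 2.0 Å should settle its position, whereas weak density would suggest mobility.
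- Crystal contacts hold the loop open during soaking. If symmetry mates touch it, co-crystallisation is worth trying, although the alanine result argues against an important closed form.

We should also inspect the zinc's remaining coordination positions for water, buffer or another side chain. Reprocessing would be worthwhile only if the statistics or maps suggest radiation damage or incorrect symmetry.

For the manuscript, I would assign the two histidines, remove the glutamate as a ligand and report both mutants. Mutating each histidine, and any other coordinating residue, to alanine would then test whether this site causes the inhibition.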